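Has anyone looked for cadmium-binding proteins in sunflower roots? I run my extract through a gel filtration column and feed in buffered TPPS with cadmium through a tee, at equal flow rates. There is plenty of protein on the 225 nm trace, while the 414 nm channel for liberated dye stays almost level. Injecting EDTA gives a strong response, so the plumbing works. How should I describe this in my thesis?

Repeat the run with SDS in the dye feed, starting at 0.1%, before you conclude anything. Root proteins may be removing cadmium and then holding on to the bare TPPS, which makes it absorb nearer the original complex at 432 nm. Detergent counters that association. Your EDTA injection had no protein to hide the dye, so for now the level trace is inconclusive.

Make the feed from 50 mM HEPES–NaOH (pH 8.0), 2 µM TPPS and 6 µM cadmium sulfate, with SDS added once the complex has developed. Keep it out of the column buffer.

Your tee will halve the SDS concentration, which may leave too little. Mimic that mixture in a cuvette using your richest fraction and cadmium-free dye, and adjust the detergent until the maximum stays at 414 nm. With cadmium included, check that the complex survives the mixed pH and that EDTA gives visible release in the presence of extract.

Collect promising fractions in a separate run with the feed off, and confirm binding independently. These conditions have been tried on very few samples and could miss detergent-sensitive proteins.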